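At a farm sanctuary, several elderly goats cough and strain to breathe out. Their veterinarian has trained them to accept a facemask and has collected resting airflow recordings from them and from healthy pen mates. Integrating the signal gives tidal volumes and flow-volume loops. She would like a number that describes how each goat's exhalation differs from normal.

Measure exhalation against time. Because volume accumulates as dV = flow × dt, a phase's width on a loop equals its duration multiplied by its mean flow. A long trickle after rapid emptying, seen in dogs with severe bronchial collapse, therefore almost vanishes.

To weight every moment equally, average the volume still unexhaled, V(t), over expiratory time Te, and normalize: 100 × ∫V(t)dt / (tidal volume × Te). Constant flow makes a triangle, giving 50%. Early emptying with a long tail gives much less. Its diagnostic value in goats is unproven, so compare pen mates and check against bronchoscopy.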